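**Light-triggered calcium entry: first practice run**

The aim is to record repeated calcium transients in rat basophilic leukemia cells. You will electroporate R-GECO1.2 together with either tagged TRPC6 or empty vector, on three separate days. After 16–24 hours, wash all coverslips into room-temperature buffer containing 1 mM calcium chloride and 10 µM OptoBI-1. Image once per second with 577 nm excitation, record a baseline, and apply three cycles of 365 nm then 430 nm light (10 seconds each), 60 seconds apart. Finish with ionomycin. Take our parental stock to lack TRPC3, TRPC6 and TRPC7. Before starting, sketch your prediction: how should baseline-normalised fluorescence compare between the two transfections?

Let's start with the switch. Light at 365 nm converts OptoBI-1 to its cis form, which activates TRPC6, and 430 nm returns it to the largely inactive trans form. With 1 mM calcium outside, open channels should brighten R-GECO1.2. Our 577 nm imaging light is barely absorbed by the compound, so it should leave the switching alone.

Now suppose we reached the wrong conclusion. Could the light itself, or the drug acting on something native, have produced the transients? The parental cells lack its established targets, and brief pulses at ordinary intensities are unlikely to cause large, reversible calcium rises through photodamage. R-GECO indicators can brighten briefly under violet or blue light without any calcium change, so we may see small blips. However, the empty-vector cells have the same sensor, drug and illumination, so all of these effects would show up there too.

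To fool us with clean controls, the fault would have to be confined to the TRPC6 cells. Ionomycin tells us that the sensor responds, but it says nothing about the channel. Overexpressed TRPC6 could leak enough to raise the baseline and shrink our normalised response. To erase that response, though, resting calcium would have to approach sensor saturation. TRPC6 has low basal activity, so that is unlikely, and a healthy ionomycin rise would confirm the headroom. Could the channel's tag add a false signal instead? The usual cyan, green and yellow tags are scarcely excited at 577 nm, so we can set that aside too.

We should therefore sketch both traces starting at one. The TRPC6 trace rises with each 365 nm pulse and falls back towards baseline after 430 nm as calcium is cleared, giving three transients, possibly with smaller later peaks. The empty-vector trace stays near one, apart from any small optical blips, and both rise strongly with ionomycin.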